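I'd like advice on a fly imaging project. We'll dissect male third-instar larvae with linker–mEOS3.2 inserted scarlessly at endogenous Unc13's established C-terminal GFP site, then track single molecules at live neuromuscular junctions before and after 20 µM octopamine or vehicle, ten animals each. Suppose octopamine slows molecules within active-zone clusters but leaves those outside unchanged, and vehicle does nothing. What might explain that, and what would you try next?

If this result eventually proved misleading, one place I would look is the tag, because both groups carry it and vehicle cannot reveal its effects. To change the interpretation, though, it would have to create an octopamine response confined to active zones that untagged Unc13 lacks. You are using a site that already tolerates GFP, with a linker, endogenous expression and a similarly sized, monomeric protein. That makes serious disruption unlikely. Comparing evoked release and octopamine potentiation with untagged larvae would be sufficient reassurance.

The other step I would examine is turning tracks into mobility. Bleaching and ageing should also affect vehicle preparations, and drug-induced tissue movement should affect molecules outside clusters too. Crowding is more specific, since denser clusters can cause linking errors, but with sparse photoconversion these should be rare and would tend to add false jumps. None of these is a good explanation for selective slowing.

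The likeliest reading is therefore that octopamine makes active-zone Unc13 more tightly bound or confined. It could strengthen interactions with the membrane, scaffold proteins or release machinery, or compact the clusters. One plausible route is OAMB receptor signalling through phospholipase C, producing diacylglycerol that engages Unc13's C1 domain. Unchanged motion outside clusters argues against a general change in the terminal, although slowing alone does not show that more release sites have formed.

I would first use the existing tracks to ask whether the immobile fraction rises or the confinement radius shrinks, avoiding raw localization counts because the first movie depletes the fluorophore. Next, I would test presynaptic OAMB knockdown and a C1 mutation that disrupts diacylglycerol binding, and ask whether phorbol ester mimics and occludes the slowing. Recording EPSPs under the same conditions would show whether slowing and potentiation disappear together. Since the shared C terminus labels both Unc13A and Unc13B, an isoform-specific manipulation would then tell you which is responsible.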